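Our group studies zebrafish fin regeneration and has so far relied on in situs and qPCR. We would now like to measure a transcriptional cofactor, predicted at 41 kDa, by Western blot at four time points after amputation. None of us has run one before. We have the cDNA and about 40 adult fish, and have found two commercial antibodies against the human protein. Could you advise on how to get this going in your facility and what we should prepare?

Start by validating the antibodies, since many raised against human proteins fail in zebrafish. I'd hold off on the time course until one works.

1. Align each immunogen with the zebrafish protein and any paralogue. Identity above roughly 80% is encouraging. Prefer separate regions, since antibodies against overlapping ones can share an off-target band.
2. Express your cDNA, tagged and untagged, in HEK293 cells or injected embryos, alongside an empty-vector control. Use the untagged product as your size reference, since tags can slow migration more than their mass predicts.
3. Use about four fish for a pilot, collecting regenerates when your transcript peaks. Snap freeze, homogenise in about 50 µl cold RIPA with protease inhibitors per pool, sonicate, spin and quantify by BCA.
4. Run 20 to 30 µg beside the controls on a 10% gel, transfer to PVDF, block in 5% milk, and try each antibody at 1:1,000 overnight at 4 °C. If several bands appear, yours may be a faint one, so check which weakens in knockdown or CRISPR-injected embryos.
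5. The remaining 36 fish allow three pools of three per time point, if pilot yields suffice. Early regenerates are tiny, so keep the amputated tissue as your uninjured baseline. Normalise to a total protein stain, since actin overlaps your target.

Bring the antibody datasheets, alignments, plasmid map and qPCR data to a planning meeting with the facility, and confirm training and secondary antibodies. Allow two days per blot.

If neither antibody detects the positive control, consider a custom antibody or targeted mass spectrometry.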